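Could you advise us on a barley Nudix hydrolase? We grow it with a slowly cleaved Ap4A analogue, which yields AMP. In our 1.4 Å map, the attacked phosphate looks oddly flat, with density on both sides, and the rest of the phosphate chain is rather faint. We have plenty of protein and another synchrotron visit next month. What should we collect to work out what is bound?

Such density can arise when some sites hold substrate and others hold inverted product, since opposing tetrahedra average to something flat. To test that, your priority is to grow identical co-crystals and let them finish reacting.

AMP generated there may keep its new oxygen on the attack axis, even after metal and leaving group disappear from the map. AMP supplied from a bottle may settle differently, leaving a peak that you could mistake for an intermediate.

Do not top up the analogue. Measure its hydrolysis rate constant k by phosphorus-31 NMR, and freeze crystals around 3/k and at later ages. Choose those whose omit maps show only well-defined AMP, and build it afresh in several crystals. Collect an AMP soak too, because the precedent is a single, different enzyme. Overlay both on your present map to see which supplies the axial oxygen.

Then refine tetrahedral substrate and aged-crystal product with occupancies summing to one. If the leaving group departs on cleavage, its faint density gives the substrate fraction.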